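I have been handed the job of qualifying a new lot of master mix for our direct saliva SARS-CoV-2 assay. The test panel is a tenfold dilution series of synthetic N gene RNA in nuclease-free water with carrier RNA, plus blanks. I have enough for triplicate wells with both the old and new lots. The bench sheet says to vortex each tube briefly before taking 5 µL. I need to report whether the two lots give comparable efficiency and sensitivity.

The usual approach is to mix just before pipetting, and its flaw appears when the tube contains unextracted saliva. Resuspended particulates can enter the reaction, raise Ct values and hide positives. For those specimens I would allow at least five minutes of settling and take only the upper liquid, remembering that normal RNase P cannot rule out a miss.

My panel, though, is synthetic RNA in water. It contains no saliva and has nothing to settle, while incomplete mixing would spoil the dilutions. I will follow the bench sheet.

I will vortex briefly, collect the droplets with a quick spin, and run both lots on one plate. For each, I will plot Ct against log10 copies and calculate efficiency as 10^(−1/slope) − 1, expecting a slope near −3.3. Then I will compare detection at the lowest concentrations, adding replicates if needed, and confirm that the blanks are negative.

This qualifies the lot on clean RNA only. Experience with settling differs among laboratories, so whoever validates it on saliva should compare spiked specimens mixed and settled.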